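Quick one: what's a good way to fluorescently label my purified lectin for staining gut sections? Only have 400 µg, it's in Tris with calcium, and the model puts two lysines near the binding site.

I'd use an Alexa Fluor 647 NHS ester, labeling lightly with the lectin's sugar present to help shield those lysines. Far-red also avoids much of the gut's autofluorescence.

1. Exchange 100 µg by spin desalting into 50 mM HEPES, 150 mM NaCl and 2 mM CaCl2, pH 8.0, aiming for 1 to 2 mg/mL. Tris competes for the dye, and phosphate or bicarbonate can precipitate calcium.
2. Add 100 mM of a competing sugar with no free amine.
3. Add a fivefold molar excess of dye, freshly dissolved in dry DMSO, and leave for an hour at room temperature in the dark.
4. Quench with 50 mM Tris, desalt, then dialyze into Tris-buffered saline with calcium to clear the sugar.
5. Check absorbance at 280 and 650 nm, aiming for one or two dyes per subunit.

Try 1, 5 and 20 µg/mL on sections, keeping calcium in the washes, with a sugar-competed slide to confirm specificity. Block with purified BSA, since milk and serum contain competing glycans. If mucus matters, use Carnoy's-fixed tissue.

If labeling kills binding, you still have 300 µg. A maleimide dye is a good alternative if there's a free surface cysteine away from the site. If the lectin is tagged, a fluorescent anti-tag antibody avoids modifying it at all, while NHS-biotin with fluorescent streptavidin helps when binding survives but the signal is weak.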